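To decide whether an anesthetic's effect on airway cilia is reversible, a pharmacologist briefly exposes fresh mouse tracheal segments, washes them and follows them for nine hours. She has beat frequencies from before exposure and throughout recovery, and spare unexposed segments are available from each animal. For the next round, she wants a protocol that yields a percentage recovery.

A late reading equals starting frequency × bath drift × fraction of function recovered. Dividing by the starting value therefore leaves drift in the answer. Without glucose, drift is downward and mimics lasting injury.

Hold the tissue at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, which sustains beating for twelve hours without added calcium, magnesium or buffer. Frequency now gains roughly a third, which could hide injury. Unexposed tissue shares that factor, so it cancels:

Recovery (%) = 100 × exposed frequency ÷ same-mouse, same-hour unexposed frequency.

The bath is only lightly validated, so pilot it first, checking flow, viability and pH.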